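Until enough time has passed, a late response and an absent one look alike. I met this twice in today's reading.

In thick, cool spinal cord slices, the channel blocker ZD7288 can take well over an hour to work, probably partly because it soaks in slowly. Exposures copied from thin, warm slices make sensitive neurons seem resistant.

Certain mutant mice have a uterus that becomes receptive a day late. The implantation signal LIF fails on the normal day, so rescue seems impossible, yet it lets embryos attach when given a day later. Both schedules were made for something quicker.

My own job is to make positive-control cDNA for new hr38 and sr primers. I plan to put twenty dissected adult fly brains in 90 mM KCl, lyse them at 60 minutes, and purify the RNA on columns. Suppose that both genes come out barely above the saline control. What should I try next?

My hour is inherited too, from firing driven by light or heat, and it would shortchange any slower stimulus. Like the slice or the uterus, my brains might be capable but behind, and I could end up discarding good primers. I can't borrow either explanation, since the reason for KCl's lag is unknown.

KCl does induce these genes more slowly, giving only about 2.5-fold for hr38 and 1.5-fold for sr at an hour. Unlike LIF, it calls for longer exposure rather than later delivery. I'll incubate continuously for 90 minutes, with NaCl reduced to preserve osmolarity, and lyse at once, alongside time-matched saline and freshly dissected controls.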